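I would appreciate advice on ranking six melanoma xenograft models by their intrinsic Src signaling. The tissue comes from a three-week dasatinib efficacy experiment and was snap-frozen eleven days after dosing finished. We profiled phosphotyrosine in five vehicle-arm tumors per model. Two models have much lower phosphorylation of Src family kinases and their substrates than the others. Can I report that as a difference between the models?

Yes. Low phosphorylation can be a leftover drug effect when a tumor has received weeks of dasatinib, even one to three weeks earlier. Yours all came from vehicle animals, so there was no exposure to linger.

Proceed with a standard baseline comparison. Correct channel loading, express each site relative to the cohort mean, and rank the models using the kinases and their substrates together. Confirm that replicates agree and that freezing times were comparable. Then report the two models as having lower baseline Src family signaling, with no adjustment for days since dosing.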